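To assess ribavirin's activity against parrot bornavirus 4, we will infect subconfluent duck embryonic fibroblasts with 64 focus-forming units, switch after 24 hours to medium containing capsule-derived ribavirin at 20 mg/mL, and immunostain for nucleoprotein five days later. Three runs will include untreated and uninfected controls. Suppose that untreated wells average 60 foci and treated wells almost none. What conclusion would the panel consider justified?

A focus appears only if living fibroblasts support viral replication and remain attached through staining. Untreated wells show that the virus grows, and uninfected wells show that the stain is specific, but neither reveals what the treatment does to the cells. Both could look perfect while the treated monolayer was dying.

The concentration makes that likely. Ribavirin has a molecular mass of about 244, so 20 mg/mL is about 82 mM, roughly a thousand times the concentrations commonly used for antiviral work in culture. Ribavirin depletes GTP and inhibits cell proliferation at far lower levels, and these subconfluent cells would be exposed for five days. The drug alone also adds about 80 mOsm/L to the medium. Capsule excipients might add further injury, but they are not needed to explain the result. Severe arrest or cell loss could readily account for the entire fall from 60 foci to almost none, and even cells that remained attached might be too impaired to produce much nucleoprotein.

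The justified conclusion is only that this preparation prevents detectable foci at a probably cytotoxic concentration. Selective antiviral activity has not been shown, although ribavirin may well have it at lower doses. The first step is to check whether 20 μg/mL was intended. The assay should then use a dilution series, roughly 0.1 to 100 μg/mL and preferably of pure ribavirin, with cell counts and viability measured in drug-treated uninfected cells at the same density over the same five days. Loss of foci at concentrations well below those that harm the cells would support an antiviral claim.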